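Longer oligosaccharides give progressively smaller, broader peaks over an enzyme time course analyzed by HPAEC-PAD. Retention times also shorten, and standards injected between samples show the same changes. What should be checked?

Check for lost column capacity, most likely from carbonate in the eluent or fouling by samples. Since the standards change too, the problem is chromatographic, and the electrode alone cannot shift retention.

- Remake eluents with 50% NaOH solution, degassed ultrapure water and high-purity acetate, and blanket with inert gas.
- Wash with 1 M sodium acetate in 100 mM NaOH, then 200 mM NaOH, for 30 minutes each. Allow 15 minutes of re-equilibration every run.
- Run a standard without the guard, and replace the guard if peaks recover. Otherwise, follow the manufacturer's stronger column cleanup.
- If retention recovers but areas remain low, service the gold electrode and check the reference.

Before rerunning the time course, dilute the samples and remove enzyme with rinsed 10 kDa filters.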